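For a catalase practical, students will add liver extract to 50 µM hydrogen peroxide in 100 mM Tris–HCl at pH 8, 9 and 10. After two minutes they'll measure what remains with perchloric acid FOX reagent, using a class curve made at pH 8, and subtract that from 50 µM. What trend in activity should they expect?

Best answer: Their samples and standards won't all be in the same medium. If the medium boosts an assay's response, the analyte is overestimated, and when activity is calculated from what is left over, it comes out too low.

I suspect they will see an exaggerated decline at high pH. If the reagent contains 440 mM perchloric acid, cumene hydroperoxide gives about twice the FOX signal in Tris at pH 10 as at pH 8. Should hydrogen peroxide behave similarly, removing half of it at pH 10 would look like no activity at all. That needs checking, as the cause is unknown.

The reagent's excess acid doesn't guarantee equal responses across buffers and pH values. Have the class prepare fresh peroxide standards and a blank in all three reaction buffers, and compare the linear slopes. They should convert both the sample and a no-enzyme control with the matching curve, then take the difference as the peroxide consumed.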